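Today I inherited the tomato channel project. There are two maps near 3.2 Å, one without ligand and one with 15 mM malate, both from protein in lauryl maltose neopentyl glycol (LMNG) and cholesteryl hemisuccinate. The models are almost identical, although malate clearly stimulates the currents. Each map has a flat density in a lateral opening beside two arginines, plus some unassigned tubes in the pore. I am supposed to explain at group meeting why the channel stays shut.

My first thought was the missing voltage, but what is that flat density? If it is cholesteryl hemisuccinate (CHS), its succinate could be sitting on the arginines where malate belongs. Then even my ligand-free sample has an occupied site, and the tubes could be lipids trapped in the pore. I cannot count on 15 mM malate winning against something concentrated in the surrounding micelle.

I will check the fit, but what I really need is protein that has never met CHS. I will keep the other conditions, split the batch, and add malate to half. All four datasets will get the same classification around the pore and openings, in C1 so that lopsided lipids survive averaging.

I should score classes by plugs and side chains, since backbone overlays could miss the change. Tubes 16–18 carbons long would point to phospholipid, being too long for LMNG tails.

At the meeting I will present this as a suspicion with a narrow precedent. Bilayers and voltage come next if the new preparation looks like the old one.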